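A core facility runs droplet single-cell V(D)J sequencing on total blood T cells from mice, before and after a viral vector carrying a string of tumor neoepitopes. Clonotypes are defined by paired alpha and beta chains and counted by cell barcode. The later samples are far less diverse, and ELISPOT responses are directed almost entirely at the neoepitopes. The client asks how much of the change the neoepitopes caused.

A paired receptor sequence identifies a clone without revealing what stimulated it. Expansions provoked by the vector preparation thus enter cell counts just as neoepitope responses do, even when ELISPOT's stimuli miss them. It follows that an empty vector could produce a similar diversity loss, and baseline subtraction cannot remove it.

So run matched empty-vector mice through the same workflow, equalize cell numbers, and compare per-mouse log10(diversity after/diversity before). Only additional loss supports a neoepitope effect. Contrast V/J usage and the fraction of cells in clones above 1% too, as these may separate groups better.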